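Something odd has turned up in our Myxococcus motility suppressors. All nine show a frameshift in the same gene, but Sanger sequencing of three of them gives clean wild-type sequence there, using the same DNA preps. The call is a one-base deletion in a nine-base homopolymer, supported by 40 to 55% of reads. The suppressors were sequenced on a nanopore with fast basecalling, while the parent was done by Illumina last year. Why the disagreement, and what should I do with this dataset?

The frameshift is almost certainly a nanopore basecalling error, and I'd trust the Sanger result. The current barely changes as a run of identical bases passes through the pore, so long homopolymers are often called a base short, especially by fast models. Illumina handles these runs much better, which makes the error look new in all nine suppressors. A real deletion in half the molecules would give overlapping Sanger peaks after the run, and your clean traces from the same DNA exclude that.

The dataset is probably recoverable. Get the raw POD5 or FAST5 files promptly, before anyone deletes them, and basecall again with the super-accuracy model matching your chemistry, using Dorado on a GPU. Older R9 data need an older release. Align with minimap2 and call variants with Clair3 or Medaka, again with a matching model. You want roughly 40x depth or more.

Remove variants already present in the Illumina parent, and flag identical calls across all nine as likely systematic errors or differences in the parent stock. Real mutations in purified clones should generally have over 80% read support, from both strands. Set homopolymer indels aside for checking, since some may be real: a site deleted far more often in one strain than in the other eight deserves attention. Run Sniffles and inspect coverage too, because insertions, deletions and amplifications can all suppress, and long reads detect them well.

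Then prioritise genes or pathways carrying different mutations in independent suppressors. If you picked from spreading edges, a recurrent gene might just improve spreading in any background. To check, sequence it in your wild-type stock and a few independent wild-type edge isolates selected the same way. If it mutates there too, favour pathways hit only in the suppressors. Confirm each candidate by Sanger in both suppressor and parent, and reconstruct the best in the parent to test motility.

If the raw files are gone, keep the existing reads for structural variants and send the same preps for Illumina sequencing at about 50x. I'd do that too if the run used R9 chemistry and rebasecalling leaves no clear candidates. Include the parent stock you actually selected from, as it may differ from last year's sample.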